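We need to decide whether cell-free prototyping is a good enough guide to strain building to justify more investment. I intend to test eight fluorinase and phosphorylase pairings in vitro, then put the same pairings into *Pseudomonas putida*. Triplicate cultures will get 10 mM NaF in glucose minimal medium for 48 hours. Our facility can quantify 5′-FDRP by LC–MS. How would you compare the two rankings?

Build the living-cell ranking around the culture medium. Fluoride-fed *P. putida* accumulates 5′-FDRP there, with barely any in cell extracts. Ranking those extracts would mean comparing your prototypes with values near zero, and you could abandon a useful screen as a result.

1. Remove 2 mL from every culture before the NaF goes in, then at 2, 24, and 48 hours. Determine dry biomass in parallel.
2. Centrifuge for 10 minutes at 5000 × g and transfer the supernatant to its own tube. Do this however well the cultures grow, since normal growth does not show that the product is inside.
3. Rinse the pellet once with 50 mM phosphate buffer and keep the rinse.
4. Extract the cells. One workable recipe is three rounds of 0.5 mL of 60% ethanol with 10 mM ammonium acetate, pH 7.2, each for 1 minute at 78 °C. Pool the extracts.
5. Submit all three fractions, along with spiked samples, including pellets, for recovery. Warn the facility that a good pairing gives roughly 0.1 µg of extracellular product per mg of dry cells, which is below 1 µM at 1 g/L of biomass.
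6. Calculate the recovery-corrected amounts in medium (M), wash (W), and pellet (P) for the same culture volume. The extracellular share is M/(M + W + P). Where the pellet is too low to quantify, enter the quantification limit for P and give the share as a minimum.
7. Divide M + W + P by dry mass and rank the pairings at a common time. For unquantifiable pellets, bracket the total using zero and the limit. Treat differences within replicate scatter as ties.

Compare this order with the cell-free order, and invest further if the prototypes pick out the strains that lead once the medium is counted.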